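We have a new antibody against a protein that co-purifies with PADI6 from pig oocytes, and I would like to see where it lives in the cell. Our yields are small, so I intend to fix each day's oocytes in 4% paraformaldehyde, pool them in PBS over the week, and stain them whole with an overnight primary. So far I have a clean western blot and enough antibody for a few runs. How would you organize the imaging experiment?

Stain each collection on the day you fix it, with one hour in primary at room temperature. Your protein may associate with lattices, and in paraformaldehyde-fixed mouse oocytes such proteins can acquire a spurious cortical ring during either storage or long incubation. Other groups' results vary, and pig cells may need longer, so test this first. Stain half a batch immediately and half after a night in buffer. Divide cortical by interior mean intensity, excluding the nucleus. If waiting increases that number, it is distorting the pattern. Trust cortical enrichment only once sections confirm it.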